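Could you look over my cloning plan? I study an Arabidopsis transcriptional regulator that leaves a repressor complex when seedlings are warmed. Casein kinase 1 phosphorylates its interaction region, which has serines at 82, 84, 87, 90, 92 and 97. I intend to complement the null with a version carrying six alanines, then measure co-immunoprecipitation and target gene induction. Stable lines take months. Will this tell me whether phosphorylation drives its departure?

Replacing every serine first and dissecting later is the customary route, but it can give a false negative. If those residues also support binding, six alanines may let your regulator detach without the kinase. The plants could look normal even though the native protein depends on phosphorylation.

Transform several constructs now. Most important is the 84/87/90 alanine triple, whose spacing fits your kinase. Alongside it and your full mutant, include 84/87, 87/90, the triple plus 92, and 82/92/97 alone. Add glutamates at 84/87/90, which should permit departure if they mimic phosphate adequately.

Choose lines with matched expression and compare them with wild type and the null, before and after warming. Concentrate on the line that retains most regulator in the complex, and check whether gene induction suffers too.

Then phosphorylate the recombinant variants. If six alanines remove more signal than three but cause less trouble in plants, test whether that protein washes off at lower salt. Support for this explanation is limited and indirect, so that check matters.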